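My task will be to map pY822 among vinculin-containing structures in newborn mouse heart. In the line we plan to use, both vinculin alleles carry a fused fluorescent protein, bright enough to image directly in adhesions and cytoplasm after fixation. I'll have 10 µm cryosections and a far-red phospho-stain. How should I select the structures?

Selecting on a total channel is risky when that channel depends on a local feature that some forms conceal. One oxidized form of the enzyme PTEN nearly vanishes from antibody blots, probably for that reason. In developing heart, the monoclonals V9131 and V4505 similarly miss cytoplasmic pY822 puncta, possibly because of conformation, so their masks would exclude real signal.

But that failure needs an antibody that must reach its epitope. My total signal comes from a tag built into the protein, which fluoresces whether or not those epitopes are exposed.

I'll use the ordinary method, then: threshold the tagged vinculin above background, keep both adhesions and interior structures, and measure background-subtracted pY822 within each.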